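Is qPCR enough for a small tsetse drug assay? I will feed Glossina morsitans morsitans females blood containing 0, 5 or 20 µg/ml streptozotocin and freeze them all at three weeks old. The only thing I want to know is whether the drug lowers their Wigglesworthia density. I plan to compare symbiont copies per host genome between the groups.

Yes, that is the right measurement. These concentrations cause trouble when someone wants to found a breeding line and takes normal Wigglesworthia density as evidence of fertility. At 2.5–20 µg/ml, the ovaries atrophy and larval production stops after the first cycle without any fall in that density. A breeder should therefore use 0.5 µg/ml in every meal and count larvae through at least the second cycle.

Your question concerns density itself, and qPCR against untreated controls answers it whatever happens to the ovaries.

1. Assign newly emerged females at random to the three concentrations, with several cages for each.
2. Use the same blood batch, feeding days, temperature and humidity throughout. Add an equal volume of drug-free solvent to the control blood.
3. Freeze all flies at the planned age and at the same interval after their last meal, so that age and feeding state are matched.
4. Extract DNA from each fly in the same way. Whole flies will do, and any dissected sample must include the bacteriome, the gut organ that houses Wigglesworthia.
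5. Amplify a single-copy Wigglesworthia target and a single-copy tsetse target from each extract. Include technical replicates, no-template controls and a standard curve for each target.
6. Convert the readings to copy numbers, then calculate each fly's density as Wigglesworthia genome copies divided by host genome copies.
7. Compare log densities at each dose with the untreated group, accounting for flies that shared a cage. Report the treated-to-control ratio with its confidence interval.

A ratio clearly below one would mean that the drug lowers density, and a narrow interval around one would rule out a large reduction. State your conclusion in terms of density, since that is what you will have measured. You have no need for mating cages or larval counts, so run the assay as you proposed.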